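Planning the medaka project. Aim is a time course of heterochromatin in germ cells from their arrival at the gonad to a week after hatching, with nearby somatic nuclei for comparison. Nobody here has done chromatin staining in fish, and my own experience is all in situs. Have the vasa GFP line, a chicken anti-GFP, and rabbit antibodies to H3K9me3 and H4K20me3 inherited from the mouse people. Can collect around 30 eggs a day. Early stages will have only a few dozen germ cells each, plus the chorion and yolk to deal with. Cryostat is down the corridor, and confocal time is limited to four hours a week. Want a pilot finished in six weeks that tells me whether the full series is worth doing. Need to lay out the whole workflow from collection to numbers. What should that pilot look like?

I'll run the pilot on cryosections at three stages: gonad arrival (about stage 33), hatching and a week later. Sections avoid penetration problems and put germ cells beside their somatic controls.

1. In week one, I'll collect daily, remove the filaments and rear at 26°C, aiming for ten fish per stage plus practice spares. I'll check that approvals cover feeding larvae.
2. I'll fix in 4% PFA for two hours at room temperature, anaesthetising first. Embryos need the chorion pricked, then peeled and the yolk removed after fixation. Hatching enzyme is the fallback if peeling tears them. Unfixed tail clips from larvae allow dmy genotyping, since females enter meiosis around hatching.
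3. After 30% sucrose overnight, I'll align several trunks per OCT block and cut 12 µm transverse sections, keeping every one through the gonad.
4. In weeks two and three, I'll test each rabbit antibody separately at 1:250 and 1:1000, with and without post-fixing the slides in 4% PFA for 30 minutes at 37°C. With routine fixation, mouse germ cells can falsely appear to lose both marks while somatic neighbours stain normally. Medaka may differ, so I'll compare at each stage and post-fix throughout if it preserves germ cell signal. Ten minutes of citrate retrieval at 95°C is the fallback if all nuclei stain weakly. Both marks are conserved, so mouse tissue makes a good positive control, alongside a no-primary slide.
5. I'll block in 5% goat serum with 0.3% Triton, incubate overnight at 4°C with anti-GFP at 1:500, then use 488 and 647 secondaries and DAPI. Proteinase K from my in situ routine stays out.
6. In weeks four and five, I'll stain all stages together and image five fish per stage and mark, taking about ten germ cells each at 63x with 0.3 µm steps and fixed settings. Finding gonads on a widefield first should make eight confocal hours enough.
7. In week six, I'll outline nuclei on DAPI in Fiji and measure mean intensity and the fraction of signal in foci, giving one germ-to-soma ratio per fish. Medaka may lack mouse-like chromocentres.

The full series is worthwhile if somatic staining is reproducible, early germ cells are reliably recovered, and stage or cell type differences exceed the scatter between fish. I'll only call a mark lost if post-fixed sections and, later, nuclear spreads from fresh gonads agree. If sections keep missing early gonads, I'll try deyolked whole mounts.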